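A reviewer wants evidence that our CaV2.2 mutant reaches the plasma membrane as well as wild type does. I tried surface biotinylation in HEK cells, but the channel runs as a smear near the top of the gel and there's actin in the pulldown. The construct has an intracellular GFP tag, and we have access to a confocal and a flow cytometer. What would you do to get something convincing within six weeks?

I'd add an extracellular HA tag and use flow cytometry. The actin suggests your pulldown includes intracellular protein.

1. Put a double HA tag in the domain II extracellular loop of both constructs, using the Dolphin lab's validated position, or request their plasmid. Check that tagged wild type still conducts.
2. Coexpress with beta and alpha2delta for 48 to 72 hours.
3. Detach without trypsin, stain live on ice and exclude dead cells.
4. Compare median HA signal at matched GFP levels across at least three transfections. Include no-HA and no-beta controls to define background and poor trafficking.
5. Add confocal images of unpermeabilized, stained cells.

While cloning, retry biotinylation as a backup. Label ice cold, quench with glycine, wash the beads stringently, and elute with DTT at 37 degrees, since boiling aggregates the channel. Run it on a 3 to 8% Tris-acetate gel.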